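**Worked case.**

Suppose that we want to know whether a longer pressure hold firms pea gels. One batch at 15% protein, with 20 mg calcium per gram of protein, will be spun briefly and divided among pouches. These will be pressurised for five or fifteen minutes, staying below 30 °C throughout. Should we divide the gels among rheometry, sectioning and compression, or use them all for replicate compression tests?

Uneven calcium dosing might be the first concern, but both treatments come from one batch.

The plan does resemble those in which an unrelated trait lifts one group's score, as when a predictor of protein partners looks accurate by naming proteins that bind themselves. That requires the trait to differ between groups. In calcium-thickened suspensions, the difference arises when heat merges retained bubbles into voids, probably softening the gel regardless of its network.

Nothing here is cooked. Both groups start with the same air content, and both receive pressure, which shrinks bubbles. The step that would grow large voids is missing. Use all the gels for compression, cut cores to equal dimensions, test them at one temperature and speed, and compare mean hardness between the hold times.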